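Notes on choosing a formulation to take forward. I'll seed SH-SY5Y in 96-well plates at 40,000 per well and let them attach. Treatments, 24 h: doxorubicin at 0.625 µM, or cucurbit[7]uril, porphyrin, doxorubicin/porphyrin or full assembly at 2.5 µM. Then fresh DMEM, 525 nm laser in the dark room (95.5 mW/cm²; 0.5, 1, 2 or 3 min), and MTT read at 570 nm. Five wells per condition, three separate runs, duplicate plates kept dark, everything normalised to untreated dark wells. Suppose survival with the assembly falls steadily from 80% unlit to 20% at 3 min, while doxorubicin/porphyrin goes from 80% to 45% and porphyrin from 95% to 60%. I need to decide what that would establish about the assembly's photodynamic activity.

I'll first separate dark toxicity from the effect of light. Relative to its own unlit value, survival at three minutes is 25% for the assembly, about 56% for doxorubicin/porphyrin and about 63% for porphyrin. Light therefore removes 75%, 44% and 37% of the respective signals.

Could the laser be doing that by itself? Three minutes delivers about 17 J/cm² of green light, which unsensitized cells and water absorb weakly. Phenol red would absorb some, but I'd roughly estimate a few degrees of brief warming at most, in a plate already cooling outside the incubator. All formulations get the same exposure, so light alone would not explain why two with identical dark toxicity end at 20% and 45%. The illuminated cucurbit[7]uril wells also provide a check, since the carrier doesn't absorb at 525 nm. I expect them to stay near their dark values.

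I also wonder about the MTT readout, because porphyrin and doxorubicin are coloured. At these concentrations, with the medium replaced, their absorbance at 570 nm should be tiny beside the formazan, and the dark plates contain the same compounds. MTT does report metabolic activity, so an early reading could include injured cells that later recover. That could shift the absolute survival figures, but it would still be light-dependent damage measured equally across formulations.

I would take this as establishing that the assembly has light-dose-dependent photodynamic activity in SH-SY5Y and outperforms both comparators at the tested concentration, with no more dark toxicity than doxorubicin/porphyrin. It is the one I'd take forward. The result doesn't say whether the gain comes from greater uptake, less porphyrin aggregation or more reactive oxygen per molecule, and it doesn't establish formal synergy. I'd next measure cell-associated porphyrin and singlet oxygen, and confirm lasting killing with a regrowth assay.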